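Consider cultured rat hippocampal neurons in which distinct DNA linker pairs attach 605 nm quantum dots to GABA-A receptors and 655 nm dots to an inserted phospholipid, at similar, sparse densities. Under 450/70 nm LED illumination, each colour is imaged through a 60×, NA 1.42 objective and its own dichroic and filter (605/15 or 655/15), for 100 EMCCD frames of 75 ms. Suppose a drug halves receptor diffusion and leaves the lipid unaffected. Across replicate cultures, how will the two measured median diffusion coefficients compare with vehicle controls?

I first want to know whether each channel really follows one kind of molecule. The distinct DNA linker pairs should keep the labels on their own targets, but the blue LED excites both colours, so separation rests on the emission filters. If lipid dots appeared in the receptor channel, their unchanged motion would dilute the drug effect, while receptor dots in the lipid channel would suggest a false slowing of the membrane.

How much leakage could I expect? These dots typically have emission bands roughly 25 to 35 nm wide at half maximum, and the nearest edge of the wrong filter lies about 42 nm from each peak. That puts it well into the tail, so my rough estimate is a few percent of the proper signal at most. To shift a median appreciably, those faint spots would have to be detected and linked into a sizeable share of the trajectories. With similar, sparse densities and a threshold set for genuine single dots, I find that unlikely.

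I also wonder whether 75 ms frames could hide the slowing beneath localisation error. Taking a rough receptor coefficient of 0.02 to 0.05 μm²/s, I get a mean squared step of 0.006 to 0.015 μm² per frame, against an offset of about 0.0025 μm² for 25 nm precision. That offset matters for single steps, but the usual fit of mean squared displacement against lag puts it, along with motion blur, into the intercept. A halved slope should remain readily measurable over 100 frames. The faster lipid will blur more, but equally so with drug and vehicle.

I therefore expect the median receptor diffusion coefficient in the 605 nm channel to fall to about half its vehicle value, while the lipid median in the 655 nm channel stays essentially the same as its own control.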